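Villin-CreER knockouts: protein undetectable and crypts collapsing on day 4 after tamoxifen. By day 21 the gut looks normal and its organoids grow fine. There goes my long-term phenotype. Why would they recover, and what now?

The gut has most likely been repopulated by stem cells that escaped deletion. When knockout crypts collapse, the few intact ones regenerate and spread by fission, and they would be too rare to see on a day 4 blot. That would support your gene being essential.

1. Test day 21 crypts and your organoids for the floxed allele and protein, and stain sections if you can. Avoid whole gut for PCR, since stroma never deletes. If the protein is back, you have escapers.

2. If the epithelium is still null, it has adapted, or the gene is needed only transiently. Look for an upregulated paralogue or bypass pathway by RNA sequencing.

3. Grow organoids from uninduced mice and delete with 0.5 to 1 µM 4-hydroxytamoxifen for about 24 hours. Follow growth and genotype over several passages, expecting deleted cells to disappear.

4. Include tamoxifen-treated Villin-CreER controls without floxed alleles, because Cre activation itself can injure crypts.

For the long-term experiment, I'd induce mosaic deletion with low-dose tamoxifen and count protein-negative crypts at days 4, 7, 14 and 21. Their progressive loss is a solid stem cell phenotype. Repeated dosing can suppress escapers, but sustained crypt loss may be lethal, so it needs daily weights and agreed humane endpoints. For mechanism, harvest on days 2 to 3, before the collapse.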